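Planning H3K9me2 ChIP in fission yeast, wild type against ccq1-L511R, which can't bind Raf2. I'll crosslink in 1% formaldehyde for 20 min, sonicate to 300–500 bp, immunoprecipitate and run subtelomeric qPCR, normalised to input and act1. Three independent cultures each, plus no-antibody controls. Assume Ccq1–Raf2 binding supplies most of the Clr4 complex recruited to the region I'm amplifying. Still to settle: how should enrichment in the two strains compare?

This ChIP measures the fraction of a DNA sequence that is crosslinked to nucleosomes carrying H3K9me2. Dividing by input corrects for the amount of starting DNA, including subtelomeric copy number, and act1 supplies a euchromatic baseline with very little of the mark. Clr4 is the only H3K9 methyltransferase in fission yeast, and Raf2 is part of its complex. If Ccq1–Raf2 binding delivers most of that complex here, breaking the contact removes most of the methylating activity. Existing marks are then diluted by replication and histone turnover.

The signal also depends on how many nucleosomes are present, so could the mutant simply have fewer? Occupancy may slip as heterochromatin weakens, but that pushes the signal in the same direction. To explain a several-fold fall alone, most nucleosomes would have to disappear while those remaining stayed fully methylated despite losing their main supply of Clr4. That is implausible under the stated assumption, and it does not alter the prediction.

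Enrichment should therefore be clearly lower in ccq1-L511R than in wild type. Wild type should stand well above act1 and the no-antibody control, while the mutant should fall much of the way towards that baseline in all three cultures. Some signal may remain through other recruitment routes, so the exact fold change cannot be set in advance. Report each culture's normalised enrichment and the mutant-to-wild-type ratio.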